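What else comes through a selection? Beads intended to capture astrocytes from juvenile mouse forebrain also retain cells of the myelin-forming lineage, probably because some display the targeted antigen. The preparation is less pure than its name suggests.

A genetic tool for altering mouse brown fat also marks a few cells in the brain's choroid plexus, a site overlooked when only likely organs are tested. Both selectors reach populations outside their original checks.

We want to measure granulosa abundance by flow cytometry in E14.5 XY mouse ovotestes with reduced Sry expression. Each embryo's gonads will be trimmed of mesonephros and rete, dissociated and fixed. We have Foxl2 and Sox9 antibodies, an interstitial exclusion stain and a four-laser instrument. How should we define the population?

Any gate borrowed from normal tissue can admit unfamiliar cells from abnormal tissue. A Foxl2-positive, Sox9-negative gate would act like the beads, possibly inflating granulosa numbers. In XY Znrf3 mutants, expanded supporting-like cells meet that definition and apparently extend beyond the rete, so trimming would not suffice. Check for them here, remembering that no known marker separates them cleanly.

1. Add Pax8 to the panel and validate it for cytometry.
2. Set its gate from negative-control background, because Foxl2-rich supporting-like cells express the least Pax8.
3. Report Foxl2/Pax8 events separately, and call Foxl2 events lacking Pax8 and Sox9 provisional granulosa cells.
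4. Confirm proportions by single-cell RNA sequencing of individual gonads with matched XX and XY controls.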